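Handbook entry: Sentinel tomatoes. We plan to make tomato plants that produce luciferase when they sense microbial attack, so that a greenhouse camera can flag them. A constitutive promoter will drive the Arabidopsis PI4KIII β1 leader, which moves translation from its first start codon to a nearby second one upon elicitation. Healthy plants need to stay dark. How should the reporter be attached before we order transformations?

Combine a frameshift with a strong Kozak context and a spacer. In agroinfiltrated Nicotiana benthamiana, this leader leaks with a frameshift alone, so expect the same risk in tomato.

1. Retain all 576 leader nucleotides, because the last 86 cannot switch alone.
2. Place an adenine-rich Kozak context, with a purine at −3, immediately before the first start. Ribosomes skipping that start are the likeliest source of background.
3. Insert five histidine codons and one thymine between the starts, giving 19 nucleotides with the native three. Context alone still leaks. The favoured explanation is that spacing helps the first start capture ribosomes, with weakening of the second start the runner-up.
4. Begin luciferase at the second start. Exclude extra junction starts and first-frame stops before luciferase, which could permit unwanted initiation.
5. Since the host is new, run replicated mock and elicited dual-luciferase assays in tomato against frameshift-only, Kozak-only and 15-nucleotide-spacer-only versions, all identically frameshifted.

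Order the combined version unless a simpler one is already dark and induces well, and judge final tightness in stable tomatoes.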